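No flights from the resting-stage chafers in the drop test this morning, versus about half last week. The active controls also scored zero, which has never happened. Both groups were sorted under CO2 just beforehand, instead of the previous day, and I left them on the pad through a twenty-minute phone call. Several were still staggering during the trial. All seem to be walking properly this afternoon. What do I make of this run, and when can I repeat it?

This is almost certainly a CO2 hangover, so treat the run as invalid. They had a long exposure with almost no recovery, some were still staggering, and the active controls failed too. It tells you nothing about flight in the resting stage. Keep it in your records, marked as excluded for anaesthesia and control failure.

I'd repeat in 48 hours. Walking properly this afternoon is encouraging, and I'd expect most to recover, but flight can stay depressed after walking looks normal. Your usual overnight gap may not be enough after twenty minutes on the pad. Meanwhile, keep each group in its normal conditions, with moist substrate or a water source because the gas is drying, and feed the active ones as usual. Avoid giving the resting group extra warmth or light, which could change their state.

On the day, try five to ten active controls first, at the same temperature and time of day as last week. If they fly at about their usual rate, run the full test without any further gas. If they don't, wait another two or three days and retry, ideally beside a few active beetles that were never gassed. If only the ungassed ones fly, the effect is lingering and you should switch to a fresh batch. If neither lot flies, check the room temperature and lighting.

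Recovered controls don't quite guarantee that the resting beetles have recovered too, so if that group comes back well below half, confirm it with unexposed animals before believing it. If the comparison is for publication and you have spares, I'd use fresh beetles for both groups anyway.

For future runs, go back to sorting the day before, in small batches that spend only a few minutes on the pad. Chafers are usually big enough to sort by hand in a deep tray, which would let you drop the CO2 altogether, provided you do the same for both groups.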